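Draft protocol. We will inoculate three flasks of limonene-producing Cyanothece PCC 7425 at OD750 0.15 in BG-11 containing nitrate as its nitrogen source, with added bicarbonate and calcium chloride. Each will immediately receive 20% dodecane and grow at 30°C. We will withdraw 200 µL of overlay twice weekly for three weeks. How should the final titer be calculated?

Comments. Early solvent exposure invites a question, because harm that is invisible in one condition can surface under an additional demand. Steroid-treated zebrafish larvae, for instance, show torn muscle only once warmed into swimming. In this strain, the troublesome combination is dodecane with dilute growth on urea, which cuts yield and calls for a 72-hour wait. Your flasks contain nitrate, where immediate addition barely affects growth, so proceed as drafted.

1. Add the overlay at inoculation.
2. Record each sample's volume and limonene concentration.
3. Multiply the final concentration by the remaining overlay volume.
4. Add the limonene withdrawn earlier, and divide by the culture volume.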